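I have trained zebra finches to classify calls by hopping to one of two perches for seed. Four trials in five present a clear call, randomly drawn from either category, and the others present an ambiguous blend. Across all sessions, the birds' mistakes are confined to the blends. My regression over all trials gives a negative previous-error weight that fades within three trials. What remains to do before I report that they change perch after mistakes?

You can go ahead with the pooled result. Separating engagement states matters when birds have bouts of ignoring calls and favouring one perch, because the resulting errors can make switching look like repetition. Such bouts would produce mistakes on clear calls too, and your birds make none.

Keep one logistic fit per bird, including call terms, session bias and about seven lags of rewarded and unrewarded choices. Plot the error weights with intervals across birds, and give the error counts. If the intervals support it, report a short-lived tendency to switch.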